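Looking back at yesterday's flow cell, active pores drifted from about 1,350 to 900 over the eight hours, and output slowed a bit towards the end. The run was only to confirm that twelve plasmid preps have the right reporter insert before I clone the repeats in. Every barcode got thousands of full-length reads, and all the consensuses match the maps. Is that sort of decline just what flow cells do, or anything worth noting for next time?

That's just what flow cells do. Pores gradually become blocked or stop working, and output slows with them, so having two thirds still active after eight hours is unremarkable. With thousands of full-length reads per barcode and every consensus matching its map, your preps are confirmed and you can get on with the cloning.

The only thing I'd change is to stop sooner. A hundred or two full-length reads per plasmid is plenty for this check, and you'll often have that within an hour or so. You can then do a nuclease wash, which usually recovers some blocked pores, and keep the cell in storage buffer in the fridge. Yesterday's is worth washing too, if you still have it. Run a flow cell check before reusing it, and use different barcodes so that carryover can't be confused with your new constructs.

Once the repeats are in, keep a few more reads and look at their individual insert lengths, since a tidy consensus can hide a minority of plasmids that have lost repeats in the bacteria.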